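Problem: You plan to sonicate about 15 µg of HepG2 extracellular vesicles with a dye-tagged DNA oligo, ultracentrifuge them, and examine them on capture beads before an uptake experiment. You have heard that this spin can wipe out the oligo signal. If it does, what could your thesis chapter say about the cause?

State the effect firmly and leave the cause open: one ultracentrifugation removes nearly all bead-associated oligo signal from such a prep, possibly through poor vesicle recovery or release of loosely bound oligo. Don't write that loading failed. To narrow it down, compare spun and unspun portions for oligo and CD63, diluted equally until CD63 intensity tracks vesicle amount. If both fall, report vesicle loss or poor capture. If only oligo falls, report leakage or loose binding. For uptake, use the whole loading mixture against free oligo at the same final concentration.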